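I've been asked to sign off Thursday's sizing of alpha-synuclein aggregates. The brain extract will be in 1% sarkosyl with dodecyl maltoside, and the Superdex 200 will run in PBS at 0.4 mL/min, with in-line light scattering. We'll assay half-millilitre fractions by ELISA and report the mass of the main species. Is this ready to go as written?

The detergent is in the sample only, so it will cross the column as a single band. Anything adhesive that runs ahead of that band could stall on the resin and be swept off when it arrives. The detector would then be weighing mostly micelles. My calibration and scattering could agree on a small synuclein oligomer while both describe detergent.

I don't know that synuclein does this. Detergent-treated prions can, emerging near BSA, probably by that route, although labs report mixed results. Their protease-resistant particles are mostly hundreds of kilodaltons or more in late-disease brain, whereas early or freshly amplified material can really be small. It takes a method without a column to tell which, so I need to test our extract that way.

The plan isn't ready, then. I'll inject detergent alone at the sample's concentration, and if it reproduces the scattering peak, I won't assign that mass to protein. I'll also sediment the load and peak through iodixanol beside monomer and standards, with detergent in one gradient. If the methods disagree, I'll report the sedimentation bound. Until then, the entry reads "size undetermined".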